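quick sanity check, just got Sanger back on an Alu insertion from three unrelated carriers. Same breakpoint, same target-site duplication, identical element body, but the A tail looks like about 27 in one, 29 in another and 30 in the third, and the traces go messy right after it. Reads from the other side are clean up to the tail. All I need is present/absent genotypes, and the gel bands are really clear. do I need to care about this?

No, not for present/absent genotyping. This is what Sanger normally does with a long A tail. The polymerase slips in the homopolymer during PCR and cycle sequencing, giving a mixture of molecules that differ by a base or a few. Everything after the tail is then read out of register, which is why the traces are clean up to it and messy beyond it from either direction.

Alu tails also vary in length between people, so some of the 27 to 30 spread could be real, but these traces can't resolve that. The matching breakpoint, target-site duplication and element body are good evidence that all three carry the same insertion, and a three-base difference won't affect your gel calls.

Record the tail as roughly 30 bases and carry on scoring from the gel, with a known heterozygote and a no-template control in each run. The heterozygote is useful because the shorter empty allele amplifies more readily, so it shows you how faint a real insertion band can be. There's no need to resequence.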